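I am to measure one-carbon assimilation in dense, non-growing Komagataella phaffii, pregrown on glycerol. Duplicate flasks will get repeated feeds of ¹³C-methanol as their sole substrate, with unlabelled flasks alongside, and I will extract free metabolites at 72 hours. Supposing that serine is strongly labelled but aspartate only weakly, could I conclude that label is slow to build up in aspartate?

I have one late reading of pools that turn over, so could I be missing an earlier rise? Endpoints can hide history, as when a weak T cell receptor catches up overnight with a strong one.

For that to mislead me, enrichment would have to fall before harvest. It does when these cells have only formate, probably because they starve and old biomass carbon dilutes the label, and then I would harvest at about 24 hours. But my flasks get methanol. It yields up to twice the NADH, and resting cells fed on it keep gaining label across three days.

So yes, I could report slow accumulation in aspartate, without equating enrichment with flux. I will keep the 72-hour harvest and make the ordinary comparison with the unlabelled flasks.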